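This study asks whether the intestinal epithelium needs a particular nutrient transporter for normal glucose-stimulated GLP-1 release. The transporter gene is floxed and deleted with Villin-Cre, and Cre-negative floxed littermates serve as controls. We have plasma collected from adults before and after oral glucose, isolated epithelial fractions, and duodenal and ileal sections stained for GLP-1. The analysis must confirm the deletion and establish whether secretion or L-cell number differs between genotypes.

A hasty report on a gut knockout can credit the wrong compartment. That risk arises with BAC proglucagon-Cre, which also recombines in hormone-negative villus mesenchyme after birth. Such mice need GLP-1, vimentin and α-smooth muscle actin staining, with the lamina propria scored separately. Our driver is Villin-Cre, whose intestinal activity is epithelial, and our question concerns the epithelium as a whole. We will therefore use the standard analysis without a stromal survey.

1. We will confirm loss of the floxed exon by quantitative PCR on the epithelial fractions, relative to controls.

2. An observer blind to genotype will count GLP-1-positive cells per millimetre of epithelium in each region.

3. We will compare stimulated plasma GLP-1 between genotypes, adjusting for baseline and treating each mouse as one observation.

4. We will report differences in secretion and cell density with 95% confidence intervals.

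Reduced release with confirmed deletion will support an epithelial requirement for the transporter. The conclusion will stay at that level, because enterocytes lose the gene along with L cells.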